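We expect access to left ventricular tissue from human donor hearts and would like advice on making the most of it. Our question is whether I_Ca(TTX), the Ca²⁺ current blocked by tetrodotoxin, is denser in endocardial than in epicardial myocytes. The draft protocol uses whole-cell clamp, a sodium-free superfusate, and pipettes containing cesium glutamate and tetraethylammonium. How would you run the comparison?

Your draft risks producing a misleading gradient. Without external sodium, internal cesium passes outward through Na⁺ channels, and the tetrodotoxin-sensitive trace includes this opposing current. Potassium behaves likewise. Outward current occurs in human left ventricle, and the inward current that endocardium still shows may be too small.

Use N-methyl-D-glucamine (NMDG⁺) inside, since it cannot permeate. Its ability to expose a fully concealed current was established in mouse apex at room temperature, so you would be extending that remedy to human cells.

Prepare 150 mM NMDG⁺, 4 mM Mg-ATP and 5 mM EGTA for the pipette (pH 7.3). Superfuse with 150 mM NMDG⁺, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose (pH 7.4). Set each pH with HCl/Tris base. Apply pulses between −90 and −25 mV from −100 mV, repeat with 10 µM tetrodotoxin, and compare difference currents in pA/pF. If nothing appears, check the rig on mouse septal cells before interpreting it.

With tissue this scarce, commit both layers to these same solutions from the first heart.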